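A hasty reader would credit anatomy when brain-scan smoothing that respects tissue boundaries outscores ordinary smoothing. But the confined method averages fewer image points at the same nominal width. If the score penalises blurring, it can win just by blurring less.

Likewise, people may sort briefly flashed symbols better by shape than by meaning. If the hardest symbols to see share a shape category, seeing nothing probably becomes a clue. Both winners may owe their lead to a side advantage.

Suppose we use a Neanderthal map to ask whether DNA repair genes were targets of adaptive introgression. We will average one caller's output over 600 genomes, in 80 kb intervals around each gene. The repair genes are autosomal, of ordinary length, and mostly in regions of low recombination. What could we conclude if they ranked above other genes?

Here too, the favoured group has a separate route to a high score. Gene classes correspond to the competing methods or judgements, and tract length to the side advantage. With fewer crossovers, tracts remain longer and are caught more often. Repair genes could therefore lead without carrying more Neanderthal DNA, and be wrongly declared adaptive.

The ranking alone supports little. Maps of such old, rare ancestry agree only weakly between callers at tens to hundreds of kilobases, and become consistent above several megabases, far beyond one gene. Uneven detection probably also explains why some callers and thresholds make fine-scale ancestry rise as recombination falls. Compare the repair genes with controls matched for recombination rate and gene density. Repeat with several callers, using mean posteriors and several thresholds. Treat even a surviving excess as provisional, since callers can share biases.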